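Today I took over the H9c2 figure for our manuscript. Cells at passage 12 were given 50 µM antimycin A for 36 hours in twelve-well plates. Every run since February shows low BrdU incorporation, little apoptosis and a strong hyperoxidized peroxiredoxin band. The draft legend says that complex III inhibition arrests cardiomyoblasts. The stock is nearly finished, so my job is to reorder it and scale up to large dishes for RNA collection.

Before anyone empties that tube, I need to set some aside. If everything since February came from one lot, we have only shown that this particular fermentation mixture arrests cells. Using 50 µM leaves room for additional activities, and the band is no reassurance, since lots that allow growth can produce it just as well.

I will order two different lots, one from another supplier, and postpone the RNA work. Each pilot repeat will compare old material, both new lots and vehicle over several doses in our current serum. The replacements may well give nearly control density, so I must seed with room for that.

For each lot, I want BrdU labeling, doublings from log2(end count/start count), and oxygen consumption through 36 hours. I will also put ATF4, CHOP and HO-1 on one blot, treating stronger induction by the old stock only as a warning.

The legend survives if all three stop growth where they stop respiration, ideally with myxothiazol doing likewise. If even one keeps respiration blocked while cells divide, I will rewrite it and show the lots separately.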